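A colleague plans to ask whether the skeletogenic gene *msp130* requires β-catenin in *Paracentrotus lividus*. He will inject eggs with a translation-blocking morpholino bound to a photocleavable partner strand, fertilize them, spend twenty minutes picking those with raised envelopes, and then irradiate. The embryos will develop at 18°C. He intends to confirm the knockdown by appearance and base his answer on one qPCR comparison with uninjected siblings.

**Review.** The plan needs one essential addition, which is a group whose morpholino is active before fertilization. Release after his sorting interval leaves skeletogenic transcripts within about twofold of controls, whereas the earlier block removes them. Most embryos look animalized either way, so he could see a convincing phenotype and wrongly conclude that the gene is independent. I recommend the following revision.

1. Inject plain morpholino into unfertilized eggs, then fertilize and sort as usual. This becomes the reference against which any later block is judged.

2. If the photorelease group is kept, use 365 nm light at 60 mW/cm² for 20 minutes. Establish that release before fertilization reproduces the plain morpholino result and silences a reporter bearing the target site.

3. Accompany that group with irradiated uninjected embryos and unirradiated injected ones. Allow for late gastrulation in as many as roughly 40% of the latter.

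4. Put *tbr* and *foxA* on the qPCR plate with *msp130*. The reference group should lose both markers. The endoderm marker *foxA* is insufficient by itself, because it also disappears after release at 4 hours.

5. Fix embryos for in situ hybridization. On his original schedule, *tbr* appears in fewer, patchy cells that do not ingress on time, and a pooled RNA measurement overlooks this.

6. Sample at both 10 and 15 hours, so that failure to start expression can be told from failure to sustain it. Interpret each gene only at stages when controls express it.

He should also avoid concluding that a spared gene needs only twenty minutes of β-catenin translation, since any delay or leak in the block extends production beyond the release time.

I would approve the work once the first step is included. He should report dependence if that treatment removes *msp130*, and claim independence only if its level and pattern are intact while both markers are absent.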